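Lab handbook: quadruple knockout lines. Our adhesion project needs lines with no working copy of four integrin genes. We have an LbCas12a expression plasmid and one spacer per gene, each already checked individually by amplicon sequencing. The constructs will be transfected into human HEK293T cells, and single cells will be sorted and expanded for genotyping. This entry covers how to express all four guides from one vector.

Most people would first try a compact repeat-spacer array behind one U6 promoter, and here that is a sound choice. Such arrays can disappoint in stably transformed rice, where near-complete biallelic editing calls for both a dedicated Pol II guide cassette and hammerhead and HDV ribozymes around every crRNA. Our hosts are mammalian cells, in which compact arrays work, so proceed as usual.

1. Clone the four spacers behind human U6, each preceded by a direct repeat. Cas12a will release the individual crRNAs itself.
2. Transfect the array with the nuclease plasmid, and sequence all four amplicons from the pool. Experience with array designs varies between labs, so confirm activity before sorting.
3. Expand clones and genotype every target, because pooled rates cannot show which edits share a cell.
4. Record the fraction f of clones with every allele disrupted. When repeating the work, screen at least ln(0.05)/ln(1-f) clones for a 95% chance of finding one.

Nothing in this project calls for adding ribozymes.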